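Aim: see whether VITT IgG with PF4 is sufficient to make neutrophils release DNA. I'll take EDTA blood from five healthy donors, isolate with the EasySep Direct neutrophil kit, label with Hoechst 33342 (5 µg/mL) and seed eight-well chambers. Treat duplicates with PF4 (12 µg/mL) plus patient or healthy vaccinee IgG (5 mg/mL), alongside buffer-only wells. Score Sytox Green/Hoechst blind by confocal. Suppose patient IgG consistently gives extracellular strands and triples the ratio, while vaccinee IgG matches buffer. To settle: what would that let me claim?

If my claim of sufficiency proved wrong despite clean controls, I would look first at the isolation. Residual platelets could respond to patient IgG and PF4 and then stimulate the neutrophils, while leaving both controls quiet. But this kit depletes platelets, and EDTA suppresses their calcium-dependent attachment to neutrophils during separation. The few survivors would have to drive most of a threefold response across five donors. That seems unlikely, especially as neutrophils have their own FcγRIIa and bind PF4. A CD41 stain would document the carryover.

Could I instead be counting dying cells? Sytox enters any permeable cell, and Hoechst with illumination can cause damage. However, the controls share that exposure, and simple membrane leakage would give stained nuclei without the extracellular strands I see. Neither explains the result well.

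I could therefore claim that VITT IgG with PF4 is sufficient to make isolated healthy neutrophils release DNA under these conditions, consistent with NET formation, without added platelets or plasma. Claiming that PF4 is required would take patient IgG alone as a comparison, and assigning the receptor would take FcγRIIa blockade. Neither is needed for the sufficiency claim I set out to test.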